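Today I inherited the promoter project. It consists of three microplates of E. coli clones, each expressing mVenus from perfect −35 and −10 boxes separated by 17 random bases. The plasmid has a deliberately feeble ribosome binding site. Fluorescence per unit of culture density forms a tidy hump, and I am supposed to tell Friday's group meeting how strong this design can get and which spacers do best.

Before I interpret that hump, I need to know what never reached the plates. Promoters this close to ideal could kill most transformants and still leave a believable histogram. The feeble ribosome binding site doesn't reassure me, because the harm may come from transcription or the RNA. Picking a fourth plate would just give me more survivors.

So I'll repeat the assembly beside two controls, one with 15-base spacers and one with the random stretch but no boxes. I'll use equal DNA, one batch of competent cells and three assemblies each. My colony count divided by each control's count estimates survival, and a shortfall beyond replicate scatter points to selection.

Then I'll sequence about 48 clones per library. The boxless set tells me what the oligo synthesis delivered. A motif that is overrepresented in my clones might have saved them by reducing transcription, and comparing bright with dim would miss it if both carry it.

I can't assume this happens in our vector, since the evidence is narrow. If it does, my slide will say "strongest recoverable, a lower bound on the maximum."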